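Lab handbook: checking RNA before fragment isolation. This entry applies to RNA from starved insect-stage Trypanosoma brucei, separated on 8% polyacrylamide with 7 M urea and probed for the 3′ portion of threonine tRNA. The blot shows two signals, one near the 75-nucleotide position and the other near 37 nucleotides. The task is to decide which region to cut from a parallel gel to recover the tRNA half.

1. Check the spacing. Band order can mislead when species differ by a few nucleotides, as when CCA-less threonine tRNA runs just above intact tRNA. These signals differ about twofold in apparent length, so that concern does not apply.
2. Assign them from the ladder as usual. The signal near 37 nucleotides is the 3′ half, because halves run far ahead of tRNA-sized molecules.
3. Cut the lower region from the parallel gel and elute it. No end test is needed, since the wide separation already tells you which slice to take.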